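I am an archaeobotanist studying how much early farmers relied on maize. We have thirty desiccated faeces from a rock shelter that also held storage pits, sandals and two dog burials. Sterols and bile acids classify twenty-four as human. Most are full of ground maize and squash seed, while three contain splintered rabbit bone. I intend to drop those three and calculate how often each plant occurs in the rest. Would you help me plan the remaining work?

The most useful addition is a host DNA test on all twenty-four, including those full of plants. Dogs eat porridge, scraps and human faeces, so ground maize is no guarantee of a human producer. Nor is the chemistry, since a specimen with clean human lipids can contain mainly dog DNA among its host reads. Removing only the bony pieces could leave dogs' meals in your table.

1. Take about 0.25 g from each core. Include extraction blanks, shelter sediment and, if available, faeces of secure origin.

2. Bead beat for 15 minutes and digest overnight with proteinase K at 35°C. Centrifuge in binding buffer at 4°C for 6–24 hours, until clear, to remove inhibitors. Purify on silica.

3. Prepare shotgun libraries and start with roughly 2–4 million reads each.

4. Keep reads of at least 24 bases, remove duplicates, and assign them by lowest common ancestor against a broad database containing dog, human and livestock.

5. Report dog reads (D), human reads (H) and D/(D+H). There is no validated threshold, so judge the values against your controls.

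6. Look for short fragments and terminal C-to-T damage in each host's reads. Consider eaten dog meat and later contamination, and see whether the gut microbes support the same host.

Calculate plant frequencies from specimens whose authenticated DNA agrees with the human lipids. Where dog DNA dominates, state the conflict, call the piece possibly canine, and leave it out of both numerator and denominator. Where DNA fails, write "human-like lipid profile, producer unconfirmed."

The evidence for these mismatches is too thin to supply an error rate or prove the lipids wrong. Tabulating both results side by side will show how much it matters at your shelter.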